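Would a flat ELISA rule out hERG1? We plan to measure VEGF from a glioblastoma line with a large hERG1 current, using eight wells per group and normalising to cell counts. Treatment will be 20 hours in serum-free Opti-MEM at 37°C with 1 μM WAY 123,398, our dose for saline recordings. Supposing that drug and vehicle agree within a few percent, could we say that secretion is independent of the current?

Best answer. Most people would first ask whether your line has functional channels at all, but its large current settles that.

The gap is between where the inhibitor is known to work and where you need it to work. A compound's effect can shrink when its surroundings change, leaving the treated group much like the control. Your eight wells would then give a precise comparison between two sets of cells that both have hERG1 current, and the claim of independence could be a false negative.

Expect this with your combination. Although 1 μM blocks about 90% in saline, much of that effect disappears within 15 minutes in warm Opti-MEM. Protein binding and degradation are both unproven explanations, and neither fresh addition nor leaving out serum protects you. As designed, a flat result would be inconclusive.

Make a series from 1 to 40 μM. The top dose should stay strongly effective for a day, though that is no conversion factor for other drugs. Under voltage clamp, compare block by each dose in fresh saline, after 15 minutes in Opti-MEM, and after 20 hours with your cells, including drug-free medium. Run the ELISA over the same range, with a hERG1-negative line expressing EAG channels as a specificity control. You can argue against a role for the current if VEGF stays flat at a dose whose 20-hour medium still blocks strongly.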